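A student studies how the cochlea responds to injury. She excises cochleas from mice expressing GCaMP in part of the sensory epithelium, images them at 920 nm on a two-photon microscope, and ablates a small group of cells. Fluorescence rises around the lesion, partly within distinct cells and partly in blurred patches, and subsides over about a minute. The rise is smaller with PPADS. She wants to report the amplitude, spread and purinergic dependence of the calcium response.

**1. What produces the brightening in such recordings?**

Two processes can contribute. Damage releases ATP, which raises calcium and brightens GCaMP. The epithelium can also brighten independently of any indicator, presumably because ATP shrinks supporting cells and alters tissue optics. Both signals last about a minute and are reduced by PPADS, so her observations fit either source.

**2. What should she do to tell them apart?**

The essential step is to ablate indicator-negative littermates under identical conditions of age, cochlear turn, depth, laser power, detector gain and lesion size. She needs several, as the extra signal appears only in some recordings.

She should then locate GCaMP by GFP immunostaining and use standard-deviation projections to outline expressing cells and blurred patches separately, comparing non-expressing neighbours where available. After subtracting a quiet background region, she takes F₀ from the 30 seconds before ablation and computes ΔF = F − F₀ and ΔF/F₀. A response must pass baseline by three standard deviations and then decline. Genotype comparisons need ΔF as well, because low baselines inflate ratios.

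For diffuse activity, she counts pixels above a fixed, noise-appropriate threshold, subtracts the running mean of the previous 30 seconds, and integrates positive deflections. The deflection immediately after ablation is excluded and assessed from regional traces.

Finally, she tests PPADS within each cochlea of both genotypes, ablating fresh sites and running drug-free pairs to control for order.

**3. When may she conclude that the signal is calcium?**

It should trace expressing cells and clearly surpass negative tissue in both amplitude and drug-induced reduction. She should inspect individual cells, whose brief transients can average into a slow wave. Bright, sharply cellular responses are probably mostly real. Evidence for the indicator-independent signal is narrow and its relative size unknown, so her own controls must decide. Without them, she can claim only a PPADS-sensitive fluorescence increase.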